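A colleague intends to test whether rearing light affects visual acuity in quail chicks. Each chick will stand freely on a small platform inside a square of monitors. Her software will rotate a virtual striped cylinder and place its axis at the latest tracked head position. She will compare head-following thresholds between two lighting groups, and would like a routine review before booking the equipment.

These head traces will come from a two-way exchange: the display moves the animal, and the animal moves the display. With mice in one four-monitor arrangement, overly quick recentering brings apparent agitation, and sometimes each flinch produces a shift that draws another flinch. A startling shift is the likeliest explanation, but spurious jumps from the tracker might be the real trigger. Whether quail respond similarly needs checking.

I recommend replacing the latest position with a moving average, applied only to the cylinder's axis. Rotation and the angles she scores should stay outside it. She should log head and axis positions in live chicks, look for repeating shift-and-flinch sequences, and widen the window gradually until they disappear. Replayed footage cannot show a reaction to new settings. Twenty frames is serviceable in mice, though her frame rate and birds should decide.

Averaging breaks the cycle in mice, without being proven superior to more accurate tracking. Because it also leaves the axis trailing the head, she should adopt the shortest window free of these sequences and apply it to both lighting groups.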